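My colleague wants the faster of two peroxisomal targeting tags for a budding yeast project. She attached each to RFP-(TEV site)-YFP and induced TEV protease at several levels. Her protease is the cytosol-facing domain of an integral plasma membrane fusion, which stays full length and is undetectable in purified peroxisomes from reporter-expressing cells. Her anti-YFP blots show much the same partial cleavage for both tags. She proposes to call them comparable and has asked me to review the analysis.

Her blots are suitable for this question, and she can analyse them in the standard way.

The thing to settle in any such experiment is whether cutting stops at import. Peroxisomes take up folded proteins together with bound partners, so soluble, untargeted TEV protease can probably enter on the reporter and cleave it inside. Tags with very different import speeds can then give the same bands, and one has to image whether the released RFP lies in the cytosol or in peroxisomes.

Her protease is held in the plasma membrane, sheds no detectable soluble piece, and is absent from peroxisomes even when its substrate is present. Imported reporter is therefore protected. I recommend that she finish as follows.

1. Grow replicate cultures under identical conditions, and confirm that reporter and protease amounts match between the tags at each induction level.
2. Include a culture without protease to identify the intact band and reveal any unrelated breakdown.
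3. Harvest under denaturing conditions so that cutting cannot continue in the extract.
4. Measure the intact and cleaved YFP bands within the detector's linear range, subtract background, and calculate c = cleaved/(cleaved + intact).
5. Use induction levels at which both bands are easy to measure, since almost complete or almost absent cleavage discriminates poorly.
6. Apply c = k_cut/(k_cut + k_import), which gives k_import/k_cut = (1 − c)/c. At a shared protease level, divide one tag's value by the other's to estimate their relative import rate.
7. Report that quotient with its variation across replicates.

If it stays near one, her conclusion stands, and she can take whichever tag is more convenient. She should still confirm targeting with her intended cargo, because the residues just before the signal influence import.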